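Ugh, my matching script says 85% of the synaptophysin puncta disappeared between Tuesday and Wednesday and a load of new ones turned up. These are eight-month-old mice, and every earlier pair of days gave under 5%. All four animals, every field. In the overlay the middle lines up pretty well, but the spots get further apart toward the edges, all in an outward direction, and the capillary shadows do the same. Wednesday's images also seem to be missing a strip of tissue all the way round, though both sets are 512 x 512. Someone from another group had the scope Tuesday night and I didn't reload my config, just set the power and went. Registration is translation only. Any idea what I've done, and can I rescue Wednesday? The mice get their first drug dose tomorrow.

Wednesday was almost certainly taken at a higher zoom, left over from the other group. That pushes everything outward from the centre, capillaries included, and crops the border while keeping 512 x 512 pixels. Translation can't correct scale, so your script scores the displaced puncta as lost and new. You should be able to rescue everything but the missing rim.

To confirm, compare zoom and microns per pixel in the two days' file headers. If they match, check the scan amplitude and whether the objective was swapped, which the software may not record. Also compare z step, wavelength, PMT gain and dwell time. The distance between two widely spaced capillary branch points on Wednesday, divided by Tuesday's distance, gives you the scale factor, which should be the same in every field.

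Working on a copy, register Wednesday to Tuesday with a similarity transform (translation, rotation and uniform scale), for example in Fiji's BigWarp. Use vessels as landmarks so you aren't forcing puncta to match, and try affine if the edges are still off. Resample to Tuesday's voxel size and rerun detection, since size thresholds in pixels will have been wrong too. Crop all days to the shared volume so that rim puncta don't count as lost.

Turnover should drop back to around 5% or less, and be similar at the centre and edges. Check a few dozen puncta by eye, because finer sampling and interpolation can change which dim ones are detected.

Try this on one field per mouse now, while you can still get another baseline. If it doesn't clean up, reimage with your own config today or before dosing tomorrow. Failing that, drop Wednesday and use your earlier pairs for baseline turnover. A stack just before dosing is worthwhile anyway, as it gives you a full field reference. Use your original zoom from here on, and compare the first image of each session with a saved reference before collecting.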